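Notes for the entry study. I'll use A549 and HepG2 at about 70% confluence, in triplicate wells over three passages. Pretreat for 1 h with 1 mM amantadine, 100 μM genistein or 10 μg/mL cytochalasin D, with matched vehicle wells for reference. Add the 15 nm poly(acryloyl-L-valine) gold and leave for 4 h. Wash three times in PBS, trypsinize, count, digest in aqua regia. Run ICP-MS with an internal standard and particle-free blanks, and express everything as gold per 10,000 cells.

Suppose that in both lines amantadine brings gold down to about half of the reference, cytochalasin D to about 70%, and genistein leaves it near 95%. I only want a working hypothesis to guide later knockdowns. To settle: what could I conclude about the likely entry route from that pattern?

Amantadine interferes with clathrin-mediated uptake, genistein with tyrosine kinase-dependent caveolar uptake, and cytochalasin D with actin polymerisation.

Could the decreases just reflect poisoned cells? Exposure totals only five hours, at doses usual for short uptake experiments. Dead cells that detach are washed away, and gold is divided by the cells actually counted, so cell loss does not itself lower the result. For death to explain the amantadine effect, roughly half the counted cells would have to be inactive yet still attached after three washes, in both lines. That is unlikely enough to leave the hypothesis unchanged.

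The 50% decrease points to a major clathrin contribution. The 30% decrease shows actin involvement, which could mean macropinocytosis or actin assisting clathrin pits, so the percentages cannot be added. Genistein at 95% suggests little caveolar contribution.

My working hypothesis is that both lines take up these particles mainly by clathrin-mediated endocytosis, with an actin-dependent component. I will knock down clathrin heavy chain or AP-2 first, with caveolin-1 as the expected negative.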